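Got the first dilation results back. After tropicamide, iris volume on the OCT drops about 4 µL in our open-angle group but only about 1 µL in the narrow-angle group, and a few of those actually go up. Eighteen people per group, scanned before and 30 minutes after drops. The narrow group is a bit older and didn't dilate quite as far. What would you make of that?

That looks like a real effect: irises normally lose fluid as they dilate, while those in angle-closure eyes lose less and so crowd the angle.

Your main competing explanation is the smaller dilation, although that alone is unlikely to explain a fourfold difference. Plot volume change against pupil change and see whether the groups separate where their dilation overlaps. Then regress volume change on group, pupil change, age and baseline volume, using one value per person.

I wouldn't interpret the increases until they exceed your test-retest variability. Have them retraced masked, because the iris boundary is hard to follow against the cornea. If your outlines are automatic, retrace before and after scans from several people in each group too. Software can clip the iris root and pupil margin by a few microlitres, which only cancels if dilation leaves the error unchanged.

Next time, match for age and iris colour, and add light and dark scans before drops to compare groups at similar pupil sizes.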